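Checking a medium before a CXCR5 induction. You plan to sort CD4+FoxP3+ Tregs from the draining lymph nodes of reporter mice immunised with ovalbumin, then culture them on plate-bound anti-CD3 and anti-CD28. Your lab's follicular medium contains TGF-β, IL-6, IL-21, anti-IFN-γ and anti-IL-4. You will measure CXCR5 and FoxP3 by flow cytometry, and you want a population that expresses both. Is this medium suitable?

Yes, it is suitable. The concern with IL-6 and IL-21 applies to cultures begun from naive mouse CD4 cells, where almost no FoxP3+ cells are left by day 3.5. Those cultures need TGF-β and the two blocking antibodies alone. Tregs induced in a dish are also vulnerable, giving CXCR5+ cells that mostly lack FoxP3 in follicular medium.

Your starting cells are Tregs taken from immunised mice. They retain FoxP3 and strongly gain CXCR5 in TGF-β with IL-6 and IL-21, so you can follow your normal procedure.

1. Sort the Tregs and reanalyse a small sample for purity. Record CXCR5 at this point, so that you can distinguish a rise in culture from what was present at the start.
2. Coat flat-bottom 96-well plates with anti-CD3 and anti-CD28. A concentration of 2 µg/mL each is a reasonable choice.
3. Seed at your normal density for sorted Tregs, with 5 ng/mL TGF-β and your usual amounts of IL-6 and IL-21 already in the medium.
4. Include anti-IFN-γ and anti-IL-4 as you ordinarily would. If you have no working dose, begin with 10 µg/mL each and titrate as required.
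5. Set aside a well without TGF-β for comparison, along with staining controls. These cells begin FoxP3-positive, so that well is not a FoxP3-negative reference.
6. Around day 3.5, stain for CXCR5 and intracellular FoxP3, and record both the percentage and the number of live double-positives.
7. Carry TGF-β over into the fresh medium if the cells are replated.

The stain tells you the phenotype and yield. Any claim that your preparation suppresses B cells needs a coculture assay.

These sorted Tregs also yield double-positives in TGF-β and the blockers without further cytokines, but nothing in your plan requires a switch. Use the follicular medium as it stands.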